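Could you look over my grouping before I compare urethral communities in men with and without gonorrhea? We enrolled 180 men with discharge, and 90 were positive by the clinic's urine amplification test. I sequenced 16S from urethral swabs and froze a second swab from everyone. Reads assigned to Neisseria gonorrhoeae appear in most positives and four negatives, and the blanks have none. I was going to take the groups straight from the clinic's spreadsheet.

Test those four men before calling them controls. The urine assay needs fewer organisms than sequencing does, but it examined a different specimen and could have missed them.

First, calculate the share of negatives expected to be infected: p(1−Se)/[p(1−Se)+(1−p)Sp]. With prevalence p of 0.5, specificity Sp near 1 and clinical sensitivity Se between 0.90 and 0.98, you get roughly two to eight men. Missed infection could explain all four.

Next, check whether their libraries sat beside heavily positive samples. Extract the frozen swabs separately and run replicate gonococcus-specific qPCR, alongside blanks and men negative by both methods. The assay must exclude other Neisseria, which short 16S reads may not distinguish. If the comparison men amplify about as often, you have no confirmation.

Move confirmed men into the infected group, and report the analysis under both sets of labels. Leave clinic positives where they are, even without reads.

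The evidence for this approach is thin and concerns chlamydia in women, so do not presume how many of yours will confirm.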